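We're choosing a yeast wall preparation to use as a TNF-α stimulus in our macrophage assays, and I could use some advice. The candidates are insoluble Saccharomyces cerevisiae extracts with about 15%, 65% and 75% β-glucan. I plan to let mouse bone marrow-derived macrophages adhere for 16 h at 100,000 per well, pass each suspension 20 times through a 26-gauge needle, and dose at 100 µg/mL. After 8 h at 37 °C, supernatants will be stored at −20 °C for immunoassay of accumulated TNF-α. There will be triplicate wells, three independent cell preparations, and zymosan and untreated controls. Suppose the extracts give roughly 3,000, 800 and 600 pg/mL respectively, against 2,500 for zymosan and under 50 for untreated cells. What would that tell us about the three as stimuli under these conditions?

The 15% extract would be your best TNF-α stimulus under these conditions. It performs about as well as zymosan and gives roughly four to five times as much TNF-α as the enriched extracts at the same mass. Both of those are active, at more than ten times background, but I wouldn't rank 800 above 600 unless the difference holds across your three cell preparations.

Could the purer glucans simply be slower? To catch up, they would need to produce most of their TNF-α after 8 h. Macrophages meet settling particles early, secretion is usually strongest in the first several hours, and your supernatant captures what has accumulated over that period. A modest lag is very unlikely to explain a gap this large, so 8 h is a sound time for choosing.

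The ranking also makes biological sense. Crude walls retain other components, including Toll-like receptor agonists, that purification tends to remove, and glucan alone is a fairly weak TNF-α trigger in these cells. Use the 15% extract at 100 µg/mL, keeping zymosan as your positive control.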